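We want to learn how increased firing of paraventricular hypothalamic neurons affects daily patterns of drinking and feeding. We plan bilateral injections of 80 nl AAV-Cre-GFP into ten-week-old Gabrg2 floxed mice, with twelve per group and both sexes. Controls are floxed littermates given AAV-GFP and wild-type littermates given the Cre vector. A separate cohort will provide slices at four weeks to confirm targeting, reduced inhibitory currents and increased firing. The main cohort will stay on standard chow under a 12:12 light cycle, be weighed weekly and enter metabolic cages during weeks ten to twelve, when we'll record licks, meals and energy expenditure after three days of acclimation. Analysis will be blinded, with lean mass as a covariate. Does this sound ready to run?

Your controls cover the floxed allele, surgery and toxicity from Cre itself. Three days of acclimation should be adequate, and lean mass is a sensible covariate for energy expenditure. Spread beyond the nucleus is possible, but the small volume limits it and GFP makes it traceable.

What concerns me is the gap between confirming increased firing at four weeks and measuring behavior at ten to twelve. Deleting Gabrg2 weakens synaptic inhibition permanently, and neurons have a finite capacity to sustain the resulting activity. Over those extra weeks they could compensate by lowering their excitability, release peptide faster than they replace it, or become damaged and die. I cannot predict which, if any, will occur, but neither control group would reveal it, because neither experiences the sustained disinhibition.

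This matters particularly in the paraventricular nucleus, where lost output can produce a striking phenotype. Failure of its satiety neurons causes overeating and obesity, while a substantial loss of vasopressin output can increase urine production and drinking. Either could flatten daily patterns, and you might attribute to increased firing something caused by its opposite. Weekly weights could hint at such a transition but would not identify its cause, and adjusting for lean mass would not separate a direct effect on rhythms from a consequence of established obesity.

I would run it after adding a metabolic cage session for the main cohort at week four, so that behavior is measured when you know the state of the neurons. Then examine those same animals after week twelve, recording firing in slices from a few per group and using the rest for blinded neuron counts with Nissl, vasopressin and oxytocin staining, since GFP alone shows only the survivors. Attribute the late phenotype to increased firing only if the neurons are still present, retain their peptides and remain overactive.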